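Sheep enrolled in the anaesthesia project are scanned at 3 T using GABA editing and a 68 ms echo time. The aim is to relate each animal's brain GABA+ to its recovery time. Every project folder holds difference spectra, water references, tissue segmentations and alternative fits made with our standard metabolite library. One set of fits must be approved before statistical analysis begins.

Approving the lowest residual is customary, but it can reward GABA for spreading across unmodelled macromolecules and an unrelated 3.2 ppm peak.

1. Display the mean data with the fitted components, because residuals conceal where signal went.
2. Approve fits that keep GABA off 3.2 ppm and the baseline flat beneath 3.0 ppm, even with peaks left over. They should preserve individual differences better.
3. In large cohorts, check that water-referenced values without tissue correction increase with grey matter fraction, since grey matter contains more GABA.

These rules derive from humans, so inspect the sheep curves carefully.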